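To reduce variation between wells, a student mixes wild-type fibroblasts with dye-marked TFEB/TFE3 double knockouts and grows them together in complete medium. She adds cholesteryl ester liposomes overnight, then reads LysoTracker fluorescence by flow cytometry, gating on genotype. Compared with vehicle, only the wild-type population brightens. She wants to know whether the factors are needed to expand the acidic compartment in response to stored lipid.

Question 1. Does sharing a well give both populations the same stimulus?

It equalizes only what is outside them. Well-fed double knockouts can take in less dextran and acquire no detectable cholesterol from liposomes, so the unresponsive population may have stored nothing. Not all labs find this defect, and she must check for it herself.

Question 2. What should she do before comparing brightness?

She should run several doses and times, including early ones, then wash, sort and assay cholesterol per milligram of protein. Subtracting each genotype's vehicle value gives its load. After confirming lysosomal delivery by imaging, she should pair knockouts from higher-dose wells with equally loaded wild type from lower-dose wells, holding duration constant and checking vehicle toxicity. The within-well comparison still shows the total effect, including uptake.

Question 3. Which outcome would support a role after entry?

With loads remeasured, she fits brightness change = genotype + load + genotype × load, using only overlapping loads. Different curves support that role, and superimposed curves suggest that delivery suffices. No overlap leaves the matter open.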